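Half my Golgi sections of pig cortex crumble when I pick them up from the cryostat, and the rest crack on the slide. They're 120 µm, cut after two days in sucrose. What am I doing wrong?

My best bet is that you're cutting too cold, since thick Golgi sections are very brittle. Incomplete cryoprotection comes next. Try these in order:

- Set the chamber and specimen head to about -19 °C and let the block equilibrate for 30 to 60 minutes. Warm by a degree or two if it still shatters, and cut slowly with a fresh blade. If that cures it, temperature was the problem.
- Two days may be too short for pig blocks. Trim to about 5 mm and leave them in 30% sucrose at 4 °C for four to seven days, changing it once, and at least until they sink.
- Freeze quickly in isopentane on dry ice, dipping the block in gradually. Spongy holes under the microscope indicate ice damage, which needs a new block.
- If sections land intact and crack later, they're overdrying. Transfer them onto a drop of sucrose on gelatin-coated slides, blot gently, and dry in the dark without heat, starting with overnight.

If the tissue is crumbly even before freezing, suspect overlong impregnation and shorten it next time.

The dependable fallback is a vibratome. Support an unfrozen block in agarose and cut at 150 to 200 µm in 6% sucrose, lifting the sections with a wide brush.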